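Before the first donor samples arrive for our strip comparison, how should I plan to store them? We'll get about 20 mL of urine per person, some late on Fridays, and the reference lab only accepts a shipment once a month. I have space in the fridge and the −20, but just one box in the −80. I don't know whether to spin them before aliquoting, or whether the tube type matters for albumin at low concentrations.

Use the −80 for the reference lab aliquots, and avoid the −20, where urinary albumin can read low after storage. Two 1 mL aliquots per donor, one to ship and one spare, fit about 40 donors in an 81 place box. Confirm the lab's required volume and ship on dry ice.

Run your strips on fresh, mixed, unspun urine. Then spin at about 2000 g for 10 minutes, if the lab agrees, and aliquot into screw cap polypropylene tubes. Low binding tubes are a sensible precaution at low concentrations; use one type throughout.

Friday samples can stay refrigerated until Monday, as albumin is stable for about a week at 4 °C. Bring them to room temperature before testing, record the delay, and thaw frozen aliquots only once, mixing well.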